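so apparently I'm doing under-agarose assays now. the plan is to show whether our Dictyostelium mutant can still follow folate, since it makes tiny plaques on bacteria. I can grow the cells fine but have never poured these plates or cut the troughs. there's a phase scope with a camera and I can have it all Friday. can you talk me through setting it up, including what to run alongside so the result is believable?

Use three parallel troughs, with folate in the middle and mutant and parent on either side, so each plate has its own positive control. Practice cutting before Friday.

- Pour about 8 mL of 1% agarose in SM medium per 60 mm plastic dish, and let it set level for an hour.
- With a razor over a paper template, cut troughs 2 mm wide and 5 mm apart. Lift the strips out without raising the sheet or scratching the plastic, which blocks cells.
- Fill the middle with 0.1 mM folate an hour ahead. Dissolve the stock with a little NaOH and keep it dark.
- Add log-phase cells, grown identically, at a few million per mL. Avoid starving them, as they switch toward cAMP.
- Keep plates humid at 22°C. Cells usually emerge within a few hours. Film each front at 10x every 30 seconds for 30 minutes, and photograph all plates at a fixed endpoint.

Run triplicates alongside plates with no folate and uniform folate, then repeat on three days. Compare front distance, speed and displacement toward folate divided by path length.

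If only the mutant stays in its trough, it may struggle to squeeze underneath, so try 0.5% agarose or spot cells on top. If it follows folate normally, test phagocytosis and growth on bacteria next, since both can cause tiny plaques.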